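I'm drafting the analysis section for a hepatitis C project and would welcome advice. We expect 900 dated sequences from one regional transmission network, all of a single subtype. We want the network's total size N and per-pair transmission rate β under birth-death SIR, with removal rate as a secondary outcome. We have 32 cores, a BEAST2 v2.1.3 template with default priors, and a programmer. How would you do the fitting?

Your primary outcomes amount to recovering the sides of a rectangle mostly from its area. Many shapes have the same area, so a method can get that nearly right and both sides wrong. Your area is βN, which sets early growth.

The template could give you a network some five times too large, with β some ten times too small. That is an empirical tendency with no established explanation, and it doesn't show up in every lab. It would make a compact network look too diffuse for targeted treatment.

I would run BEAST2 for removal and sampling, its strengths, and have your programmer set up approximate Bayesian computation for N and β, which it usually recovers more closely. Compare simulated trees with your time-scaled tree using a tree-shape kernel, since imbalance statistics carry much less information. Match tip counts, ladderize, and scale each tree to a mean branch length of one. Let k be the normalized similarity averaged over ten simulations. With uniform priors and symmetric proposals, accept moves with probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t) at step t, for about 10,000 steps. Reserve computing time to try both pipelines on simulated 900-sequence alignments, which should reveal whether the bias affects your design.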